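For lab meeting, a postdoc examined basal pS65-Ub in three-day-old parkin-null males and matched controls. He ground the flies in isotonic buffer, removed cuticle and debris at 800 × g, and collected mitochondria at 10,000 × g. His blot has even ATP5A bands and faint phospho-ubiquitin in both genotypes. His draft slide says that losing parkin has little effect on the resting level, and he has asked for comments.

Isolating mitochondria is the customary way to detect a scarce mitochondrial modification, but in this mutant it can remove most of the effect being sought. The mark is concentrated on disrupted, often greatly enlarged mitochondria in muscle. They may have left with the 800 × g debris or broken into pieces too small to pellet. Neither route is established, and the loss has not been quantified. Even ATP5A bands offer no reassurance, because these particular organelles are depleted of ATP5A.

He should hold the slide and repeat the blot on whole animals, solubilising membranes before any pellet is discarded.

1. Collect fresh males aged 2–3 days for both genotypes, as age raises the signal. Work cold throughout.
2. Mix 50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate and 0.1% SDS, supplemented with protease and phosphatase inhibitors.
3. Drop 5–20 flies into 180 µL of this buffer with 1.4 mm ceramic beads.
4. Give three 10-second pulses in a bead beater, with cooling intervals, and incubate for 10 minutes on ice.
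5. Clear at 21,000 × g for 5 minutes and move 90 µL of supernatant to a clean tube.
6. Clear again at that speed for 10 minutes and retain 50 µL.
7. Blot 30 µg in LDS sample buffer, using a total-protein stain for normalisation.

Genuine signal should vanish with USP2 treatment or be missing from Pink1 nulls. Wild types given 5 mM paraquat for three days supply a positive control. He should expect a strong mutant lane and a nearly empty untreated control lane, which only means that the control is below detection.

If he later needs fractions, he should first compare every pellet and supernatant with total lysate in both genotypes, and enrich only if the difference is preserved. Staining flight muscle would confirm the accumulation without relying on extraction.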